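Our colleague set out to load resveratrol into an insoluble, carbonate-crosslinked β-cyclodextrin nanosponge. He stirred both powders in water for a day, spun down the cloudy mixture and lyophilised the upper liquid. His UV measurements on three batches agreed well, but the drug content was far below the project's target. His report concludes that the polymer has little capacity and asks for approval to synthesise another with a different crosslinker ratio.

The synthesis should wait, because these batches may say more about water than about capacity. Water favours cavity binding, but it dissolves very little resveratrol, and probably only dissolved molecules enter the network. Any loaded particles in his pellet were also thrown away. Loading from ethanol and keeping the solid can raise drug content about tenfold, although the evidence is narrow and he must check it for this drug.

He should first confirm that a pinch of polymer neither dissolves nor turns sticky in absolute ethanol. He should then dissolve resveratrol completely at 10 mg/mL, add carrier at 5 mg/mL and stir for 48 hours in darkness at room temperature. The solid is filtered off and dried at 25 °C for about three days. Parallel batches in water and 50% ethanol need identical recovery.

After extraction and UV assay, he can rank the solvents by 100 × drug mass / carrier mass. That figure includes free crystals, especially from water, so he should compare each product with a matching physical mixture by electron microscopy, infrared, solid-state NMR and release testing.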